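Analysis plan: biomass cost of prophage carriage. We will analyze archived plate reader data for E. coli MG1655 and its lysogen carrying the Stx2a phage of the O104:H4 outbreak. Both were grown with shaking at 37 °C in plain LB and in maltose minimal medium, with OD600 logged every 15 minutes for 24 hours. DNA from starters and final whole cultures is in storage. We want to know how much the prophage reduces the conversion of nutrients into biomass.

Endpoints alone could mistake lysis for metabolic cost. In LB, we expect matching exponential growth, then an early stationary crash to roughly 10-30% of the parent's final OD, apparently through spontaneous prophage induction. This forecast rests on limited evidence and does not cover every Stx2a phage, since uninduced 933W lysogens can release none detectable.

For each medium, we will plot full curves and report 1 − final/peak. We will also measure ΔCt = Ct(phage) − Ct(chromosome) by qPCR and calculate the copy increase as 2^(ΔCt starter − ΔCt final). Falling OD with a large increase will support induction. Low yield with neither will support metabolic cost.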